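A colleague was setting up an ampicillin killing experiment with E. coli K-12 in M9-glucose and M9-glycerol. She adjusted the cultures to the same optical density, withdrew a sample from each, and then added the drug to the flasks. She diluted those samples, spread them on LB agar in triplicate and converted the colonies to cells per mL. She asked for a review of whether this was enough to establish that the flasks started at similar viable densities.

Her samples left the flasks before the ampicillin went in, so the cells she plated had never met the drug. Her ordinary plate count is the right measurement for this question.

Rich agar becomes a concern when cells from minimal medium have been exposed to a β-lactam. Survivors with damaged walls may then die on the plate although they could have recovered in their own liquid medium, and this loss can be much greater in the faster culture. Healthy, untreated K-12 cells have no such damage and readily form colonies on LB after growth on either carbon source.

She should go ahead with her calculation. For each flask, she should take plates with roughly 30 to 300 colonies, average the counts, divide by the volume spread in mL and multiply by the dilution factor. She can then compare the two densities, bearing in mind that a count of 100 colonies carries about 10% sampling error before any pipetting error. These starting counts need no additional recovery assay.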